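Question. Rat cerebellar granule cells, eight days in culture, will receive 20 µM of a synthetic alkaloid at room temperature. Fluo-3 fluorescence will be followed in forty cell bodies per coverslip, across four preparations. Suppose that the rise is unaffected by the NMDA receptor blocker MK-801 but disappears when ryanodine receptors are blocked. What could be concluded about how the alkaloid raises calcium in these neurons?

Model answer. The two findings seem to confirm each other, but they come from the same sample of each cell. Observations that pass through a common step inherit its limitations, and can be wrong together. In yeast, bursting, sensitivity to a wall-targeting drug and wall-stress signalling all suggest a weak wall. Yet all three merely register strain on it, and can arise from trapped glycerol, which probably raises the pressure inside.

Here the common step is recording from somata, which are rich in stores, whereas NMDA receptors concentrate on dendrites. This probably biases the recording towards stores. A granule cell's somatic rise can behave exactly as described while substantial NMDA receptor influx goes on, probably in neurites. We could conclude only that the somatic rise depends on stores at 20 µM, with receptor involvement elsewhere unresolved.

To go further, analyse neurites and the whole cellular field separately, and test several concentrations, since somatic MK-801 sensitivity may emerge only at higher ones. Then measure ten-minute ⁴⁵Ca uptake with and without 0.5 µM MK-801. Include the blocker alone, because it can halve basal uptake. If it prevents the alkaloid's increment, report NMDA receptor involvement, whether direct or indirect.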